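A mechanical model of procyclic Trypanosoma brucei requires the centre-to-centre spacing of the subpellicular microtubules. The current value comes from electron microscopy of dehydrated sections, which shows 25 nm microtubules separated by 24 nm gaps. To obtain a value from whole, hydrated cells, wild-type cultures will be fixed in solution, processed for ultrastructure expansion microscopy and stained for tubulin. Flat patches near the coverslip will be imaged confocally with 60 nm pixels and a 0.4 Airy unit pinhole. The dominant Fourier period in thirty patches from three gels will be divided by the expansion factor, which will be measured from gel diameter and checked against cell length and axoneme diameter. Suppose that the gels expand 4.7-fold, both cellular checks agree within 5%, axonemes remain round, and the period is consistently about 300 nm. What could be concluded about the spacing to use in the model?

The sections imply a centre-to-centre spacing of 49 nm, which would become about 230 nm after expansion. A period of 300 nm instead gives 64 nm, about 30% more. That is far beyond the 5% agreement of the calibration checks. Dehydration can shrink specimens, so the larger value is possible, although with 25 nm microtubules it requires the gaps to have contracted from 39 to 24 nm.

The 60 nm pixels sample either period adequately, ruling out aliasing. With a high-aperture objective and the small pinhole, 230 nm should be detectable, though at reduced contrast. Blurring could favour wider spacings in a mixed array, but it would not turn a regular 230 nm pattern into a 300 nm one. Fixation in solution and round axonemes also argue against general squashing of the gel.

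Does the factor of 4.7 apply across the microtubule array? Cell length tests expansion mainly along the microtubules. Axoneme diameter tests a transverse dimension, but in a separate structure with its own linkages. Neither measures the circumference of the cell body, which is what sets the spacing for a given number of microtubules. The array is a cross-linked sheet whose lateral connections are disrupted during denaturation, and it could spread or separate locally while length and axonemes scale faithfully. Choosing flat patches with clear stripes could favour just those regions.

A local transverse expansion of about 6.1-fold would produce the whole result from a true spacing of 49 nm. Because the same processing is applied each time, thirty patches from three gels could reproduce that error closely. Their consistency establishes the period in the gel, but cannot decide between shrinkage in the sections and excess spreading during expansion.

The result would therefore not establish 64 nm as the hydrated spacing, nor prove 49 nm correct. The model should provisionally retain 49 nm, with 64 nm run as a sensitivity case. Replacement should await a direct measurement in unexpanded, hydrated cells, preferably by cryo-electron tomography.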